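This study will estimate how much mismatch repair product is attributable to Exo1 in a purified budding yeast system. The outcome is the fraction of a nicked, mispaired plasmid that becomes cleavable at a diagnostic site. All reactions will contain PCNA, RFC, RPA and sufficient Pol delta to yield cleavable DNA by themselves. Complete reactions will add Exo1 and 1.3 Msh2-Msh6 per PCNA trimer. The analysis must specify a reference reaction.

A quick subtraction of the polymerase-only signal would understate Exo1's contribution and could even make an active enzyme look idle. That signal comes from strand displacement, which Msh2-Msh6 almost eliminates when it slightly outnumbers PCNA. Product returns when Exo1 is added, so two lanes with similar yields can conceal a large nuclease effect.

We will therefore begin with three reactions that lack Exo1. The first will contain the core proteins, the second will add Msh2-Msh6, and the third will add Msh2-Msh6 with enough PCNA to exceed it clearly. Product in the first and third, with little in the second, will confirm suppression at our concentrations.

The main experiment will compare the core alone, with Msh2-Msh6, with Exo1, and with both. We will tabulate total cut DNA and mature product separately, because displacement leaves a flap that retards one fragment.

If suppression is confirmed, our first choice of estimate will be the complete reaction minus the Msh2-Msh6 reaction without Exo1, both at the original PCNA concentration.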